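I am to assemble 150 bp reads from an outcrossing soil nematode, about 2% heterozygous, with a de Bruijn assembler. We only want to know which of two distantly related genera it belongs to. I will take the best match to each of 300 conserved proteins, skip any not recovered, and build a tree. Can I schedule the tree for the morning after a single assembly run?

I will be asking a program to make one sequence out of two differing versions. Such jobs can break into redundant pieces, probably because the versions get written out separately. In a worm this heterozygous, one small parameter change can shatter the assembly, adding about half to its length while losing 5–10% of the real sequence. If I were counting genes, I would map the reads back and compare depth and heterozygosity with expectation, to find expansion or collapse.

But to mislead me, that damage has to change which genus the sequences resemble. A second allele has the same ancestry as the first at this scale, and I keep only one match per marker. Broken or missing markers shorten the alignment without making the rest resemble a distant genus.

One run will do, so I will book the tree for the next morning.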